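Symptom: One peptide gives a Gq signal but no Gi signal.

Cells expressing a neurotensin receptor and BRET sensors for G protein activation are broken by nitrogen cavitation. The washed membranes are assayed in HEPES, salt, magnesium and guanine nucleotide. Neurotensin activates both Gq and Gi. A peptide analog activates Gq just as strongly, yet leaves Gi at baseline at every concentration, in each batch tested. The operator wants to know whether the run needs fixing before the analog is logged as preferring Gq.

Likely cause: The analog activates Gi poorly through this receptor, and the assay is reporting that correctly.

What to rule out: An isolated gap in a coupling profile can come from the receptor's surroundings when it has been solubilized and assayed in detergent. In that setting, good responses to other ligands or G proteins offer no assurance, and the panel must be run again in lipid. These samples were disrupted mechanically and assayed as membranes in plain buffer. The receptor remains in its bilayer, so that explanation does not apply and a bicelle experiment is unnecessary.

Action: Complete the routine checks. Confirm that the neurotensin control on the same plate gave a clear Gi window and that the analog titration reached saturation. Subtract the ligand-free baseline for each sensor, normalize to neurotensin, and fit the curves that show a response.

What to record: Accept the run and log the analog as preferring Gq relative to neurotensin in these membranes. Enter Gi as not detected, together with the highest concentration tested and the detection limit.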